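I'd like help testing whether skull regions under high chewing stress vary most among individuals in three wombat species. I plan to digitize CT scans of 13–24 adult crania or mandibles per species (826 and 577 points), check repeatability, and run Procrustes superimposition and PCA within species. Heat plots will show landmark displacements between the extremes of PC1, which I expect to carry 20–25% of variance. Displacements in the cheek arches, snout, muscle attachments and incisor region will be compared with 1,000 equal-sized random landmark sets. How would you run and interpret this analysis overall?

Procrustes superimposition was developed to compare whole configurations, and its simplest statistical model assumes small, similar, independent scatter at each landmark. A densely sampled wombat skull departs from this. Hundreds of correlated points on broad surfaces anchor the fit, while the arches, snout, incisor region and mandibular processes project outwards. Small angular differences produce large displacements at these extremities, and the fit redistributes local change across other points. These are also the regions nominated as highly stressed, so geometry could produce the predicted heat map without any effect of chewing. With displacement scaling roughly with lever length, twofold differences are plausible, enough to determine the result.

The randomisation adds a second problem, because it assumes exchangeable points. Neighbouring semilandmarks move together, so an anatomical patch contains only a few independent observations. Scattered random sets average over the whole skull and give a much narrower null distribution. Many contiguous patches unrelated to chewing could therefore appear significant, and good repeatability would not prevent this.

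Finally, PC1 omits 75–80% of the variance, and its direction may be unstable with 13–24 animals. It favours coordinated movement, so its hotspots need not be the most variable regions overall.

As planned, the analysis will probably highlight the chewing regions, but that would not establish a link with stress. Keep the repeatability checks, superimposition and PCA as description, examining size, sex and locality effects. For the test, define regions beforehand and use variance across all dimensions. Compare them with contiguous, low-stress patches matched for extent, point density and distance from the centroid, bootstrapping whole specimens. Check the result using separate regional superimpositions or interlandmark distances, and use alveolar landmarks to avoid wear on the ever-growing incisors. An excess that survives would show that masticatory regions are unusually variable. Attributing it to stress requires independent loading estimates, such as finite element models.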